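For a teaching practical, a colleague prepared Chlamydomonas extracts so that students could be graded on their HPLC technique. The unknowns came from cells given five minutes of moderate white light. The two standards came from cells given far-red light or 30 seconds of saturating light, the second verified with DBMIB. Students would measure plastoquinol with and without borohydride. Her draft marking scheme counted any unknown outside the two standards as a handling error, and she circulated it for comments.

Grade students on the reduced fraction of total plastoquinone, and drop the penalty for exceeding the upper standard. A correctly handled unknown can lie well above it. In Chlamydomonas, a short saturating exposure may leave around half of all plastoquinone reduced, yet five minutes of gentler light can leave around two-thirds reduced. The DBMIB check shows only that the quickly responding pool was full. The draft scheme could therefore fail the most careful students while rewarding those who let their plastoquinol oxidize.

Have students treat one aliquot with 5 mM NaBH₄ and calculate F as the untreated signal divided by the treated signal. They should report F for the unknown and both standards before calculating 100 × (F − F_ox)/(F_red − F_ox). Ask them to call this an index, which can exceed 100%, and mark their F values against the instructor's replicate measurements.

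Exchange with stored plastoquinone is the likely explanation, but the evidence is indirect, and the excess may vary with strain and growth conditions. Run a short time course on the class culture beforehand to learn what to expect.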